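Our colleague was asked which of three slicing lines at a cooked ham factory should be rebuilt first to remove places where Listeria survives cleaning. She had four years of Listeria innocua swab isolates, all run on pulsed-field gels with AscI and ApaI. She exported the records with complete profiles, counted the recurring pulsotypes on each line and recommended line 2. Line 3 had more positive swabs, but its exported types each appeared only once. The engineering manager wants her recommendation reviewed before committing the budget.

Selecting complete profiles is customary, but it can erase a factory's main resident. Some L. innocua clones give clear AscI patterns and never a usable ApaI pattern, so all their isolates miss the export together. Line 3 could harbour one. Restore every isolate with a good AscI lane and cluster on AscI alone. Repeat failed ApaI digests once from fresh plugs, beside a control known to cut. If the control works and the plug cuts only with AscI, make "ApaI non-typeable" part of the pulsotype. Then rank the lines again, marking calls that rest on one enzyme.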